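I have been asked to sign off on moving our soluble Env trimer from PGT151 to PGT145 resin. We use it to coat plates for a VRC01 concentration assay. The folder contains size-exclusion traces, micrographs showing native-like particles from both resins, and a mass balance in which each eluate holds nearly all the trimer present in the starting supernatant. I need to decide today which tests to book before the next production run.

Could the CD4 site change even though neither resin binds there? That happens when a column keeps only a favored fraction of a heavily glycosylated antigen, whose glycans also differ elsewhere, and micrographs would not reveal it. But both of our resins recover nearly all the trimer. They deliver essentially the same population, so any shift should be small.

I will book our ordinary bridging assay, with old and new lots coated at equal concentration and the usual VRC01 standards and controls. If it meets the existing acceptance limits, I will sign.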